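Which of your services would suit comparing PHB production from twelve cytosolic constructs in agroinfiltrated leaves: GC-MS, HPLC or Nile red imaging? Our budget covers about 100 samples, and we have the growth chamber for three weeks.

GC-MS is the one to choose. Cytosolic PHB levels are usually very low, and alcoholysis followed by selected ion monitoring gives you the best chance of separating constructs. HPLC after conversion to crotonic acid suits richer samples, such as plastid-targeted material, but leaf background interferes at trace levels. Nile red also stains lipids, so it's useful for supporting images rather than ranking.

I'd spend 72 samples on six plants per construct, six on empty vector, six on a pilot, and the remaining 16 on spiked controls, standards and repeats. Confirm whether calibration standards count towards your total.

Three weeks allows one round and won't cover growth from seed, so have four to five week old plants ready at the start. Infiltrate everything on day 0, re-infiltrate the same marked areas with fresh cultures on day 5, controls included, and harvest on day 13. Cytosolic PHB accumulates slowly, so harvesting at peak expression, around days 3 to 5, can make all twelve look inactive. A shorter schedule might work, but don't rely on one untested. Freeze everything, then submit extra samples of your likeliest best construct and empty vector first as the pilot.

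Include P19, keep the total OD constant, and randomise constructs across plants and leaf positions. Pool two or three leaves per plant and freeze-dry, aiming for 30 to 50 mg per sample. If the pilot isn't quantifiable and clearly above empty vector, increase the tissue per sample before committing the budget.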